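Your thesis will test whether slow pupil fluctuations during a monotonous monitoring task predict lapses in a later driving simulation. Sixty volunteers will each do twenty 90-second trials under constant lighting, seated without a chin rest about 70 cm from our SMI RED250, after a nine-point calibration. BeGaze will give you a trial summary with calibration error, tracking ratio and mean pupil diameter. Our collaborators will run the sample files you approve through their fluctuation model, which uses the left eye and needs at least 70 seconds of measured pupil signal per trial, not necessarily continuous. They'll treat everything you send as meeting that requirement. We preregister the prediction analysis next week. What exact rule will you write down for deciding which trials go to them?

Seventy seconds out of ninety is 77.8%, so it is tempting to put that threshold on the tracking ratio. First, though, consider what it counts. Tracking ratio describes the availability of gaze positions, whereas your collaborators need measured diameters from the left pupil.

Those can come apart. Without a chin rest, someone may turn or slump so that the left eye is lost while the right still supplies gaze. A pupil can also be measured when gaze cannot be calculated. The ratio could therefore admit short trials and reject adequate ones, and nobody downstream would notice.

Would raising the threshold to 90% help? It still would not guarantee the left eye, and it would discard more trials from drowsy people, whose lapses you want to predict. Lowering it simply admits more inadequate recordings. Beyond the required seventy seconds, extra strictness could bias your sample.

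Calibration error concerns where someone is looking, so it does not answer this question, and a plausible mean diameter could come from five seconds of data. Nor do you need a limit on gap length, since the model accepts discontinuous signal. What remains is to count directly from the sample files, where each measurement at 250 Hz contributes four milliseconds.

I would preregister this wording: “A trial will be sent if and only if its 90-second window contains at least 70 seconds of measured left-pupil signal, defined as at least 17,500 distinct samples at 250 Hz with a finite left-pupil diameter greater than zero in the raw export. Samples that are missing, interpolated, or marked as left-eye blinks or invalid pupil measurements will not count. Samples need not be consecutive.” Before registering, make one pilot recording with the left eye briefly covered, confirming that timestamps are four milliseconds apart and that the covered stretch goes uncounted, with no held or copied values. Provided that holds, I am very confident the rule delivers what your collaborators assume.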